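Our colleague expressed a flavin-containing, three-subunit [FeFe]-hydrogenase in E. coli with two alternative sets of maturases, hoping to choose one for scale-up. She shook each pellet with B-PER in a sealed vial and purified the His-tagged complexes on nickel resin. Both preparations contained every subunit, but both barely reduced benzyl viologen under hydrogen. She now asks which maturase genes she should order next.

She should order nothing yet. Both samples went through detergent lysis, which can remove nearly all of a complex's activity without preventing purification. Good and poor maturation could therefore look alike.

She should repeat both preparations by sonication. Each litre's worth of cells goes into 10 mL of 50 mM Tris-HCl at pH 7.5, containing 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. She should apply 5-second bursts with equal pauses at about 20% amplitude, below 10 °C, until protein release stops rising. Giving up the sealed vial is reasonable provided she saturates buffers with nitrogen and flushes samples with argon.

She can then rank the strains by activity per milligram in extracts and eluates, confirming with hydrogen evolution from reduced methyl viologen. Recovery is not assured, since this behaviour is known from one enzyme and its cause is unresolved. She should also test buffers with and without fresh dithionite on a compatible resin. New maturases become worth considering if activity stays low.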